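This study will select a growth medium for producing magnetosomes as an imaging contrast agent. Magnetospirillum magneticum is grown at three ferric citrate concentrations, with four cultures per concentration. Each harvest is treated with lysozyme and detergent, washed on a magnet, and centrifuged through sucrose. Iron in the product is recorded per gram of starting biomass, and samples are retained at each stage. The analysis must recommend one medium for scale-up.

The natural first analysis would compare mean iron recovery and select the highest. However, this could reward the medium whose cells resist lysis. Intact cells can copurify with magnetosomes, carrying roughly two to four times as much iron as their crystals alone contain.

We will therefore determine each culture's unlysed fraction, u, by flow cytometry of permeant DNA-stained samples taken before and after treatment. Free magnetosome iron will be bracketed by dividing the reading by 1 + ku/[f(1 − u)]. Relative recovery of whole cells, k, will range from 0 to 1. The magnetite fraction of cellular iron, f, will range from 0.25 to 0.45 unless measured, and will vary independently between media because iron supply can change it.

Media with overlapping brackets will remain unranked. Products showing cells in a broad electron microscopy search will be sonicated, repurified, and reassayed before selection.

Because these brackets rest on a mass balance with little direct validation, we will also compare sonicated, rewashed aliquots with aliquots that are only rewashed. Greater iron loss as cells vanish will support carryover.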